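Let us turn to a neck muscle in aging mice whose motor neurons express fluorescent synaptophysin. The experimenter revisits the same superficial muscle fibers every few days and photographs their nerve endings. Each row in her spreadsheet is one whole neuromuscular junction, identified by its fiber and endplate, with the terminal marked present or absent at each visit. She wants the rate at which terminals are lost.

Matching across days overstates loss when the objects can relocate, as synaptophysin puncta do within minutes in developing cortical axons. Here the label is the same, but the object is an entire mature terminal anchored at an identifiable endplate. Vesicles shifting inside it cannot give it a new address. So go ahead and match junctions between visits. Confirm that each site is clearly visible, divide the terminals lost by those present at the previous visit, and report that fraction with the interval for each mouse.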